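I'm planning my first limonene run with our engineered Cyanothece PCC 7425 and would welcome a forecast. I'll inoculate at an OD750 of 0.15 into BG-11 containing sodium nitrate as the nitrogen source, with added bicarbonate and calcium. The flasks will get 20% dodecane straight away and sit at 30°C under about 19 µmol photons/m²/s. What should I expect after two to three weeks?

Solvent on a thin culture makes me ask whether tolerance was established under the conditions you'll actually use. An apparently harmless additive can do damage once a second challenge joins it. With this strain, that happens when urea is the sole nitrogen source: early dodecane inhibits growth and lowers yield, for unknown reasons, so those cultures do better with about 72 hours' delay.

Your nitrogen comes from nitrate, however, which is the very condition in which 20% dodecane barely affects this strain's growth. There is no demonstrated reason to wait.

Add the overlay at inoculation as planned. Expect essentially normal growth and, if your producer performs typically, about 0.6–1.0 mg of limonene per litre of culture.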